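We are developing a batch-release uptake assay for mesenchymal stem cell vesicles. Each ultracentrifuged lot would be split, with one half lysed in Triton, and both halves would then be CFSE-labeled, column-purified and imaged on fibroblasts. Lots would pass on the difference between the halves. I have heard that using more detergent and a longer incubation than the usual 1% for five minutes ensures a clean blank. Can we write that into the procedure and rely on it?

Qualify the lysed blank on your own material before any release limit depends on it. With the brief treatment, ultracentrifuged 231-Br cancer vesicles still give puncta and no clear drop in cell fluorescence, despite low dye-only and medium controls. Should your lots behave similarly, subtraction could fail good product. Harsher lysis is the sensible first thing to try, but whether it will clear the signal is an open question for your assay.

Split a lot into mock, briefly treated and more strongly treated portions, raising both detergent per particle and time for the last. Label and purify them alike. Compare particle counts, fluorescence and electron micrographs of the eluates. Then dose equal volumes into replicate wells alongside buffer, dye-only and processed unconditioned-medium controls.

Adopt a lysis condition only if the labeled particles are gone and its cell signal matches dye alone. Requalify after changing the purification, label or treatment order. If neither condition passes, leave the subtraction out and name the readout "cell-associated CFSE-labeled material" until its source is established. Hold the release specification until this qualification is done.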